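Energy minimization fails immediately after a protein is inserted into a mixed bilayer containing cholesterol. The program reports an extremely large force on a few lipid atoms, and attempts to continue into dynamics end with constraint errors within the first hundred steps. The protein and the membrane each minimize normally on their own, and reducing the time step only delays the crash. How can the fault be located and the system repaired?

The likeliest fault is overlapping atoms left by insertion, followed by a lipid tail threaded through an aromatic, proline or cholesterol ring. A smaller time step fixes neither.

1. Find the atoms with the largest force in the log and view everything within 5 Å in the starting coordinates. Search for heavy-atom contacts below about 1.5 Å between molecules, including periodic images.
2. For simple overlaps, delete whole lipids with heavy atoms within about 1 to 1.5 Å of the protein. An isolated clash often needs only a 0.5 Å nudge.
3. If a bond passes through a ring, remove or reposition that lipid. Threading can survive an apparently successful minimization, so check afterwards for stretched bonds.
4. If the offending atoms lie at the box edge, restore the equilibrated membrane's box dimensions, which are easily lost when merging files.
5. Update the topology counts, and recheck net charge, leaflet balance and cholesterol fraction.
6. Run about 5,000 steepest descent steps without constraints, with the protein restrained, aiming for a maximum force below roughly 1000 kJ/mol/nm. Restore constraints, run a few hundred picoseconds at 1 fs, then switch to 2 fs and release the restraints gradually.

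If clashes are widespread, rebuild the bilayer around the protein with CHARMM-GUI, which checks for ring penetration.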